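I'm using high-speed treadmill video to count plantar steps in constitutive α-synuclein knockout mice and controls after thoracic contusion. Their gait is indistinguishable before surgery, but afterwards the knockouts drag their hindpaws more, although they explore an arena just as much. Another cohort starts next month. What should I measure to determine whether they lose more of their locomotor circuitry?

The usual first move is to extract more gait variables, but these cannot separate lost circuits from surviving ones lacking dopamine drive. Normal exploration cannot either. On days 7 and 14, film both genotypes at one belt speed before and 15 minutes after the D1/D5 agonist SKF-81297, given at 1 mg/kg intraperitoneally. Compare each mouse's change in plantar steps between genotypes. A temporary gain only in knockouts, without greater arena activity, suggests weak drive. Evidence is sparse, so verify it against randomized vehicle groups, and assess tissue loss by counting axons and neurons.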